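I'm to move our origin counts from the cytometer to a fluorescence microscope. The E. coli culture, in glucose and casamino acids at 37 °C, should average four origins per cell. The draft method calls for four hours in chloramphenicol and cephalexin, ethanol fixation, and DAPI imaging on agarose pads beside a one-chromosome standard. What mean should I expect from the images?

The thing I'll photograph is hours older than the thing I want to know about, and only partly inhibited in between. If some activity escapes an inhibitor, the starting population drains into whatever comes next. I remember that a disulfide bond between two proteins can be largely lost during gel preparation despite a cysteine blocker, probably because one buried cysteine evades it and attacks the bond. Longer blocking doesn't help.

Here the escaping activity would be initiation. A cell with four origins, just about to fire, could end up with eight whole chromosomes. My mean would be high, and I might blame the microscope's calibration for DNA that is really there.

Chloramphenicol can allow exactly this. Translation stops almost at once, but initiation carries on longer than in rifampicin, probably assisted by transcription near the origin. A mean near five wouldn't surprise me, however distinct the intensity classes. I can't count on that figure, as other labs get mixed results and our imaging is untested.

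I'll change the method to rifampicin (300 µg/ml) plus cephalexin (36 µg/ml) for four hours. Half of the first culture will get chloramphenicol (200 µg/ml) plus cephalexin instead, with identical imaging. Dividing its mean by the rifampicin mean should reveal any excess, and I'll enter its count only as an upper bound.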